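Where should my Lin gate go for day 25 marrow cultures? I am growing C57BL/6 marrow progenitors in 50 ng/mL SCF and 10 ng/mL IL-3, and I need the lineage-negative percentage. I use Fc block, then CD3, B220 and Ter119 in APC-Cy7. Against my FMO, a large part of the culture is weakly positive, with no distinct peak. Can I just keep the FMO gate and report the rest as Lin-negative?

No, that would probably undercount them. By day 25, mast cells usually dominate, and they bind antibodies nonspecifically despite Fc block. An FMO omits those antibodies, so it misses the resulting smear. Run your full panel with the three lineage antibodies replaced by controls matched for isotype, fluorochrome and concentration. Pretreat every tube with heparin, titrated to spare fresh marrow positives, and gate above the isotype tube's dim population. The evidence is qualitative, so check that the smear is FcεRIα-positive and is stronger in an extra isotype tube without heparin.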